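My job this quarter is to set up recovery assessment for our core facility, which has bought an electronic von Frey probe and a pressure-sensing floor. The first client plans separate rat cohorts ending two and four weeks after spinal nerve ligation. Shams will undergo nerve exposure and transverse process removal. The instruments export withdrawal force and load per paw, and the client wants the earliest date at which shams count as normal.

The probe trial ends when the paw withdraws, and the floor applies no painful stimulus. Both could therefore read normal at two weeks while the shams' operated-side paws remain hyperalgesic. Better precision will not help. I need the intensity of reactions to stronger forces, so I will add manual filaments and give each cohort age-matched naive rats.

Before surgery and at each endpoint, I will test both hind soles with ascending filaments from about 0.008 to 100 g. Each gets five applications, at least five seconds apart. I will keep going beyond withdrawal and record any passive lifting.

No reaction earns 0, slight contraction without movement 1, withdrawal 2, moving the body away 3, and licking or biting the paw 4. After averaging per filament, I will find threshold by linear interpolation at 1.2.

Next comes the area under max(mean score − 1.2, 0) against force. It runs from that paw's preoperative threshold to the strongest filament, on the same scale every session. Letting the lower limit move would mix in allodynia.

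Hyperalgesia is endpoint area minus preoperative area, floored at zero. Flooring makes even naive averages positive, so the naive change is my comparator, and I will also plot signed differences. Kruskal-Wallis and Dunn's tests will compare the three groups. I expect high ligated scores and no opposite-paw excess. Threshold and weight bearing get their own tables.

A date qualifies only when the sham-naive confidence interval rules out a meaningful excess, set from naive test-retest spread. Until then, shams are surgical controls, and the client should save naive tissue in any case.

Four weeks may suffice, but the evidence is slim and other labs' findings are mixed, so we must verify both dates. Small cohorts could miss an excess, and none of this measures spontaneous or wound pain.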